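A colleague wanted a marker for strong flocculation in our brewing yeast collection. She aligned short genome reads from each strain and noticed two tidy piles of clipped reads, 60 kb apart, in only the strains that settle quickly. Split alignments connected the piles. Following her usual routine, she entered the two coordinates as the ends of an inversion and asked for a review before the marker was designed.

The inversion is premature. If these strains carry DNA the reference lacks, its reads can land on a short matching repeat at an intact site, producing an equally tidy, strain-specific pile. She should amplify across both sites in both kinds of strain, allowing for unexpectedly long products, and sequence them with long reads. She should then splice the recovered allele into the reference and remap. Both piles should disappear, and one that remains suggests misassembly or another variant. Either site could be real, but neither is yet a verified breakpoint.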